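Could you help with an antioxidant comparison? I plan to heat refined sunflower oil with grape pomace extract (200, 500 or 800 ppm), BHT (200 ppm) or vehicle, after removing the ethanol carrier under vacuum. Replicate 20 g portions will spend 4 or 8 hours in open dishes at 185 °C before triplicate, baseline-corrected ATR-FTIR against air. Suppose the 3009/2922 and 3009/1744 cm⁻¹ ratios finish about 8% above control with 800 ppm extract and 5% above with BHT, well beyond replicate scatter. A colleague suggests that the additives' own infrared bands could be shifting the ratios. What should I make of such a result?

Let's list what differs between treated oil and control besides oxidation. The ethanol goes into both and is stripped from both, and taking ratios largely cancels changes in overall ATR intensity. The additive is in only one, so your colleague is right that neither the vehicle nor the air background cancels its bands. Phenolics and BHT absorb in the C–H region, and the extract may contain carbonyls.

Now we put in the amounts. At 800 ppm the extract is 0.08% of the sample, and BHT is 0.02%. The 3009 cm⁻¹ band comes from cis double bonds, of which sunflower oil has roughly four or five per triglyceride. To raise that band by 8%, the extract would have to absorb about 100 times as strongly per gram as the oil, and BHT would need about 250 times for its 5%. Ordinary C–H bands come nowhere near that. Any absorption at 2922 or 1744 cm⁻¹ would be similarly tiny and would lower the ratios. We would expect direct shifts of roughly a tenth of a percent, which spectra of the unheated blends would show.

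We should also ask whether the doses stay as weighed. BHT can evaporate substantially from open dishes at 185 °C, and it starts at a quarter of the top extract dose. That limits what we can say about intrinsic potency, but persistence is part of how an additive performs in hot oil, and losing it cannot create apparent protection.

So we should read the result as real preservation of cis unsaturation: both additives slowed oxidation, and their own bands are far too weak to explain it. Provided the gap between 8% and 5% also exceeds the scatter, 800 ppm extract protected the oil better than 200 ppm BHT under these conditions. Your 200 ppm extract group gives the equal-mass comparison.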